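When does more of the same fail to help? Repeated simulations of one protein can consistently favour one model of atomic forces. But differences between proteins can exceed those between models, and further runs of that protein will never show it.

Similarly, a mammal's third molars can be larger than a developmental rule predicts by length, yet smaller by area, which includes width. Measuring more lengths won't uncover the conflict. Each verdict depends on a choice made only once.

**Exercise**

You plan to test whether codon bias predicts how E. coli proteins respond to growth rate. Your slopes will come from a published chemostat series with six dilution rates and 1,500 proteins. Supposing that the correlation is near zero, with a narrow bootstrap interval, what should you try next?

**Solution**

The choice made once is the dataset, corresponding to the lone protein or tooth measure. Bootstrapping retains its quirks. Slopes often change sign between studies, probably through noise and differing conditions, so abandoning the hypothesis could discard a real trend.

Length and area must be reported separately, but these slopes can share a scale and be combined. Collect all wild-type, steady-state datasets covering a twofold or greater growth range. Within each, regress log copy fraction on growth rate to obtain slope k and standard error SE. Give each gene Σ(k/SE²)/Σ(1/SE²), and retest. Finally, rebuild the result from about 100 random subsets of conditions at several sizes. A correlation that has not levelled off is probably still weakened by noise.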